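Sperm flow cytometry is meant to pick out marmosets that will pass on a fluorescent transgene. I read that a non-carrier's sperm can glow too, possibly with protein deposited by immune cells acquired from a sibling before birth. The evidence is slight, but I take the general point: possessing a marker needn't mean being its source.

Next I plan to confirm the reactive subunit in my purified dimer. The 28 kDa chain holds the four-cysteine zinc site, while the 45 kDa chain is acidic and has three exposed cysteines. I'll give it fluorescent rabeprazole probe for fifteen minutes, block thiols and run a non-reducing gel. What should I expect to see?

I also have close neighbours and an interval in which a marker could pass between them, making both look like originators. My zinc subunit corresponds to the transgenic sibling, and the larger chain to the non-carrier. My route is known, though: free thiols attack the probe's disulfide linkage.

So I expect a weak smear at 28 kDa and borrowed signal at 45 kDa, which I could misread as a second reactive site.

The breeders need an independent DNA test, whereas I can largely prevent the transfer. N-ethylmaleimide must go in first, since it caps exposed cysteines and mostly leaves zinc-bound ones to capture probe. I'll combine 10 µL each of 0.2 mg/mL protein and fresh 40 mM blocker, wait ten minutes, then add 10 µL of 3 µM probe for only 2.5 minutes before non-reducing sample buffer.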